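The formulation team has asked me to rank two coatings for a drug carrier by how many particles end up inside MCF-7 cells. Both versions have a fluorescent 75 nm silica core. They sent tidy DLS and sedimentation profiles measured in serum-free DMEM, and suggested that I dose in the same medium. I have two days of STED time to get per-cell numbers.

My first decision is the medium, since a wrong choice could cost both days. Those profiles tell me how the carriers behave while floating. Once silica meets cells without serum, it can collect in masses a micrometre or more across that washing leaves behind. I would get saturated blobs that no watershed could separate, and backing off the laser would erase the faint individual carriers. There would be no counts to rank.

So I will make fresh dilutions in DMEM plus 10% fetal bovine serum, both at about 9 × 10¹⁰ particles/mL, or 36 µg/mL of solid silica. I will incubate for five hours, rinse twice and fix.

I cannot assume that serum works equally well for both coatings, because the evidence across surface chemistries is thin. My first microscope hour goes to a test coverslip of each. If either carries large clumps, I will reduce both doses and look again. Once both show distinct spots, I will count objects wholly inside the membrane outline and tell the team that the ranking applies with serum.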